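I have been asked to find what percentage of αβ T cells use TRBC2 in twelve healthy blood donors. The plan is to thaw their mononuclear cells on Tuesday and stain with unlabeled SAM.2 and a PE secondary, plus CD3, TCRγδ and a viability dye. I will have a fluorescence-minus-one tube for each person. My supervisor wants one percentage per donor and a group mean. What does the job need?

A quick reading of the PE gate could put every donor too low. Stained indirectly, healthy T cells come out nearly two-thirds TRBC2+ with JX1.1, but sometimes little over a third with SAM.2. That comparison rests on limited evidence and results differ between labs, so I need to see how our vial behaves. Weak binding might explain the gap, or the staining conditions might favor one clone.

My fluorescence-minus-one tubes show only background, so they won't reveal missed cells. Rescaling won't rescue me either. If a donor were really 36% TRBC1+ and 60% TRBC2+, and I detected 39%, normalizing to single positives would give 39/75, or 52%, when it should give 60/96, or 62.5%.

Nearly every healthy αβ T cell carries one chain or the other, so staining both will show me what is unaccounted for.

1. I will add anti-TRBC1, clone JOVI.1, to the same tube. I will confirm that the other antibodies don't weaken it and that each secondary sees only its own primary.
2. I will gate live, single CD3+TCRγδ− cells from several donors and plot one chain against the other.
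3. I will look for two distinct clusters with few double negatives or double positives. A believable ratio isn't enough.
4. If TRBC1 resolves cleanly but many cells are double negative, I will suspect missed TRBC2+ cells and compare reagents. JX1.1 should leave only a few percent unassigned. If I can't switch, titration is worth trying, followed by the same check.
5. I will calculate 100 × TRBC2+ cells / all αβ T cells, with double negatives in the denominator.

If no stain passes, I can report the TRBC1-negative fraction as inferred TRBC2 usage, but only because these donors are healthy and only where TRBC1 gives two clean peaks. Tuesday will be the validation run, and the full set will wait for it.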